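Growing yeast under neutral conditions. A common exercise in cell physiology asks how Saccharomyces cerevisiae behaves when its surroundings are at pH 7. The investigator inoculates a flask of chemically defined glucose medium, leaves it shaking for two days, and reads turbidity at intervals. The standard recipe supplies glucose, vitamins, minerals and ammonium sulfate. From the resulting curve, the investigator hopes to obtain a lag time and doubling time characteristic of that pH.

The telling detail is the ammonium, whose assimilation releases acid with nothing to titrate it. Extra buffer is a poor answer, since neutral citrate-phosphate lengthens lag at just 35 mM. Complete substitution with urea reverses the drift and can depress growth. Supply instead 2.5 g/L of each nitrogen source, ammonium sulfate and urea. Cells then grow normally and disturb pH so much less that 16.5 mM Na₂HPO₄ plus 1.8 mM citric acid is adequate. Sterilize by filtration to protect the urea, and confirm the final pH, which may be about half a unit lower.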